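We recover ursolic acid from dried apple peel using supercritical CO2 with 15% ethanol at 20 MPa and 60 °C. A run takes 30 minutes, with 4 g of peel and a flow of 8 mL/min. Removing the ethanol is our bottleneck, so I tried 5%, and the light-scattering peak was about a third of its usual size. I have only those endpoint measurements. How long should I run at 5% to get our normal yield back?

Your endpoints cannot tell you whether any practical duration will do it. The usual calculation assumes that both fluids approach the same total, but less ethanol can lower the plateau itself. Published results are mixed: a weaker fluid sometimes stalls and sometimes keeps extracting until it nearly catches up. You need the 5% curve for your own peel.

1. Calibrate the detector across the full concentration range. Light scattering is nonlinear, so raw areas can exaggerate your loss and understate dilute late fractions.
2. Run both ethanol levels in replicate, collecting fractions at 5, 10, 20, 30, 45 and 60 minutes. Continue if the 5% run is still productive. These late fractions matter most.
3. Plot cumulative mg per gram of peel against F = flow × time / peel mass. Your usual run reaches 60 mL/g. Keep absolute units, because scaling each curve to its own endpoint hides a difference in plateaus.
4. Fit Y = A × (1 − exp(−kF)) with a separate plateau A and rate constant k for each condition. Share A only if the curves converge.
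5. Multiply the calibrated 30-minute yield ratio by the gain from extra time at 5%. If that curve has flattened, doubling the time gives a gain of about 1.1, so a third remains below 40%. If it is still climbing, use the measured gain, which could be much larger.
6. Re-extract the 5% residue with 15% ethanol. A fresh release of ursolic acid shows that the peel was not exhausted.
7. If the plateau is low, vary ethanol, temperature and pressure together in a Box-Behnken design with replicated center points. Heating can help at high ethanol yet hurt at low ethanol, while higher pressure may offset part of the cut.

Choose settings with a high plateau, then save ethanol by stopping when the curve levels off.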